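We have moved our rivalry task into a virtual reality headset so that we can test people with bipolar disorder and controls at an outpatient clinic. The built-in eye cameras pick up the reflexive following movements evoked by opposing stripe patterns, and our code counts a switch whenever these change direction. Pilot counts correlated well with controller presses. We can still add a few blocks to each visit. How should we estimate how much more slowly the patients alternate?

Use those extra blocks to measure how your code miscounts. Switch rates derived from optokinetic nystagmus tend to be inflated in slow switchers and deflated in fast ones, even when the correlation looks excellent. Your patients and controls would probably appear more alike than they are.

Work with the model M = hT + f. The code catches a fraction h of the true rate T and adds f false events per minute, giving the measured rate M. Anyone below f/(1 − h) reads too high, and anyone above it reads too low.

Start by recording controller-reported rivalry and physical-reversal replay in the headset, covering slow and fast switchers in both groups. Accept a reference switch only when one exclusive percept gives way to the other, and place it halfway through any mixture.

Next, graph measured against reference rates beside the identity line. The fitted slope gives h and the intercept gives f. Verify the slope using replay, because sloppy presses flatten it too. As a second check, match single events in a roughly 1.5-second window centered on the typical delay, discounting chance matches.

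Leave your filter alone until you have tested whether misses favor rapid successive switches. Evenly scattered misses also compress rates.

Then compare the groups on h, f, blinking and lost tracking. If they differ, correct each with its own T = (M − f)/h, since surplus false events in the faster group could actually widen the raw gap. If they agree, the difference is (M2 − M1)/h and the ratio is (M2 − f)/(M1 − f). Obtain intervals by resampling participants and repeating both calibration and comparison.

The evidence for this pattern is narrow, so see whether corrected rates from held-out participants fall along the identity line. Passive viewing may also shift the coefficients. Publish raw and corrected estimates. Should calibration prove impossible, say that the true difference is probably larger by an unknown amount, assuming comparable data quality.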